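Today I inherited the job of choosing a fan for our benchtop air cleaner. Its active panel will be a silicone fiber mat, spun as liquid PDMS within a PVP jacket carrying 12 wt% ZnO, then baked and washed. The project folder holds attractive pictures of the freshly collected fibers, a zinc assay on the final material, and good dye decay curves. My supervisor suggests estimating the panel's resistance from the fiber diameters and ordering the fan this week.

I cannot size a fan from those pictures, because they show the PVP jacket, which looks fibrous whatever is happening inside. With ZnO next to uncured silicone, the strands may run together when the jacket dissolves. I could be calculating flow through pores that no longer exist. A zinc assay near 1 wt% ZnO would not reassure me, and neither do the dye curves, since a closed film can give both. The cause is unsettled and the evidence comes from one material system, so I will image a washed piece and measure its flow at 100 Pa today.

If it is sealed, the panel needs remaking in a different order. I will spin with clean PVP onto mesh at 100 °C, cure there for 24 hours, and remove the jacket with three ethanol washes. The important thing is that the silicone is set and washed before it meets any particles.

The mat, still supported, then goes into ZnO in isopropanol at 0.1–0.35 mg/mL, with enough to supply 4–14% of its weight. Bath volume equals oxide mass over concentration, so a 200 mg panel at 12% takes 24 mg in 80 mL at 0.3 mg/mL. I will avoid a generous excess, since supplying over about a fifth of the mat's weight invites clumps. Two hours under 365 nm light at 5 mW/cm² will attach the particles, and then I will rinse and dry.

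Airflow and fusion checks come next, with several plain mats for comparison because spinning is variable. After that I can find the smallest loading that degrades dye adequately against an illuminated blank mat. Particle capture needs its own test, as alcohol drains electrostatic charge.

Finally, I will measure pressure drop across finished panels at our intended flow and pick a fan whose curve covers the most resistant acceptable panel.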